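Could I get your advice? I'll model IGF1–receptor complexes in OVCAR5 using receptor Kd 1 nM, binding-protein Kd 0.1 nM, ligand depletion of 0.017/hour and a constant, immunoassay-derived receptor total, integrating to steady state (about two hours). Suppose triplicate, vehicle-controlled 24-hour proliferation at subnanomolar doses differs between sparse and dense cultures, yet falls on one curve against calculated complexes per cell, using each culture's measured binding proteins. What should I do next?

Let's put sparse and dense cultures side by side and ask which errors they share. We have measured binding proteins separately, but given both the same receptor total. An immunoassay may count internal receptors too, yet a common overestimate just rescales our horizontal axis and preserves the collapse. Only a density-dependent difference in surface receptors would matter. That is possible, but it would have to be offset by another error across the doses to leave one curve.

Next, we are using a two-hour calculation to explain a 24-hour response. At 0.017 per hour, we lose about 3% of the ligand by two hours and a third by 24. If dense cultures depleted it three times faster, their average exposure would be roughly 30% below that of sparse cultures. That wouldn't cancel, but it is modest beside the possible effect of binding proteins: with a Kd of 0.1 nM, just 0.3 nM of unoccupied binding protein cuts free IGF1 fourfold. Our calculated complexes remain a reasonable index of stimulation.

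Finally, density changes cell contact and nutrient use along with binding proteins. Could those be the real cause? They would have to mimic the dose-dependent shift calculated from independent measurements. That is less likely than sequestration, although we haven't yet separated them experimentally.

So we should take the collapse as good support for complexes per cell governing proliferation, and next test a prediction with the model fixed. We can add enough binding protein to sparse cultures to match the dense ones, which should move their dose response towards the dense curve. We can also give both densities des(1-3)IGF1, which activates the receptor but largely escapes binding proteins, and their dose responses should converge. If both results land on the existing curve, using the analogue's own affinities, we have causal evidence. If a gap remains, we measure surface receptors and depletion at each density.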